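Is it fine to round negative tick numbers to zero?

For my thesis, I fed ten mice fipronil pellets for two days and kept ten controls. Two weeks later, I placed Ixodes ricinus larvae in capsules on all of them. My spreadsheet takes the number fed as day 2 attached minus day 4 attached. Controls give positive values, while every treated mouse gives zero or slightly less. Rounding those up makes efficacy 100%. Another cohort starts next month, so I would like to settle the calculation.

**Best answer:** Please don't report that 100%, even with a footnote. A negative value tells you that larvae attached late or were overlooked on day 2. Those additions can cancel the departure of fully fed larvae, while poisoned ticks hang on and keep the total steady. Other feeders are never seen at all. Restricting the subtraction to engorging larvae won't help, since some die and shrivel where they are.

When control is incomplete, the overstatement can be roughly ten to twenty percentage points. That range rests on little evidence, so don't deduct it from your result. For this cohort, say that no net detachment occurred and completed feeding went unmeasured.

Next month, catch the larvae as they drop:

1. Give 40 larvae to every mouse, keeping about ten treated animals and ten concurrent controls for each time point.
2. Put each in a separate wire cage above a water moat. Starting on infestation day, search morning and evening through day 4, and beyond if live larvae are still feeding. Log replete and flat larvae separately.
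3. Average the replete counts per mouse to get C for controls and T for treated animals. Efficacy is 100 × (C − T) / C.
4. Keep each mouse's repletes for about eight weeks and recompute using molted nymphs. Later deaths may add a few points.
5. Analyze by mouse and say how many had any repletes. All your survivors could come from one that barely ate.
6. Assay plasma fipronil sulfone in every treated mouse and compare it with replete yield to find the protective level.

Every control should produce repletes. Also compare the proportion of applied larvae you can account for in each group, as extra losses from treated cages could mimic protection. Use the microscope to document larvae dying in place, and limit your conclusion to capsule conditions.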